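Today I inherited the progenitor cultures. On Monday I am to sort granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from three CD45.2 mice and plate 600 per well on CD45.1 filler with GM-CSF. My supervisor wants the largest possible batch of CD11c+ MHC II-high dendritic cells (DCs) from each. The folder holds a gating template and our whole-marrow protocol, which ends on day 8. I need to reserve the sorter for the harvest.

I actually need two reservations. The MDPs should give their best DC yield by about day 7, but the GMPs will not reach theirs until week three, so stretching our protocol to day 10 would miss it. I will keep those wells for 21 days, changing half the medium every three to four days, and pencil in day 18, expecting mostly CD32b+ DCs. Only one laboratory's work underlies that estimate. I will therefore count absolute donor DCs in spare wells on days 7, 14, 17 and 21 and adjust future bookings accordingly.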